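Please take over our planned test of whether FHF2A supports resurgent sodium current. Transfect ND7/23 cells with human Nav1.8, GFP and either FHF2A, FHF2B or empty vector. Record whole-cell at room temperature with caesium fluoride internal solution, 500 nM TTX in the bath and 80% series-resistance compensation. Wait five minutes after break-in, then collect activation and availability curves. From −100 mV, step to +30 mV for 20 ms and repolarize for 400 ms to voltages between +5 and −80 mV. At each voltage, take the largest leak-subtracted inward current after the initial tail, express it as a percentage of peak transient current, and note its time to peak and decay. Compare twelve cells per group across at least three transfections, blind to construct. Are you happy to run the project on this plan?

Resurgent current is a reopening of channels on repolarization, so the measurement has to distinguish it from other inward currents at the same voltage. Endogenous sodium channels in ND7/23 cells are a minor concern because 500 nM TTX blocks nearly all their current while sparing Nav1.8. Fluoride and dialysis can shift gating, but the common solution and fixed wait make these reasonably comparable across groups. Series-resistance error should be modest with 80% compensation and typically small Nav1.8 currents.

Could the largest current after the tail be ordinary window current? That measure misleads when resurgence is brief and a separate sustained current grows to overtake it, as can happen with Nav1.9. Here the channel is Nav1.8, whose resurgent current is itself slow, peaking after tens of milliseconds, so a broad search is appropriate. The planned time to peak and decay over 400 ms distinguish a hump from a plateau, while FHF2B and empty vector show what flows without FHF2A.

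Extra voltage protocols would lengthen all thirty-six recordings, adding gating drift and lost seals, to make a distinction that these traces already allow. The project should run as planned. A delayed, decaying current selectively enhanced by FHF2A would support the hypothesis.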